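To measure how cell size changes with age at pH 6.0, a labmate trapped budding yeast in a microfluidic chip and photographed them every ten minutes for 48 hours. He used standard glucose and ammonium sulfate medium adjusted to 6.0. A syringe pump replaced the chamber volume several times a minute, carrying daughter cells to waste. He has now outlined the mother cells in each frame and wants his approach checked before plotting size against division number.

Records like these arise when a few trapped mothers divide in a stream of fresh medium while their offspring and waste products wash away. The cells therefore experience essentially the composition of the liquid in the syringe.

Two days of growth would be a concern in a flask, where acid from ammonium assimilation builds up. There, one would split the nitrogen between ammonium sulfate and urea, at 2.5 g/L each, and add only light buffer. In this chip, the liquid leaves within seconds, so acid has no opportunity to accumulate. His standard medium is appropriate, and altering its nitrogen source would solve nothing.

He should continue with the planned analysis. He can convert pixels to micrometers, check a selection of outlines by eye, and count budding events for each mother. Size should be taken at the same cell-cycle stage in every division, with the usual exclusion of clogged traps and a record of mothers lost early. He can then plot each trajectory and report the condition as perfusion at pH 6.0.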